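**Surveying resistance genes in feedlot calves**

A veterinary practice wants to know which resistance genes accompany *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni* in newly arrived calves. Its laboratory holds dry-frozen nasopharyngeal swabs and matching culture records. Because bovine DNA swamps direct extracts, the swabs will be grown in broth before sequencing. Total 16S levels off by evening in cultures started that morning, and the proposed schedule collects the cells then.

A gene can be found only if its carrier is sequenced deeply enough. An evening harvest may leave *H. somni* so scarce that its resistance genes appear absent. Although considered dependent on CO₂ and supplements, it can multiply from swabs in aerated broth. Expect it and *P. multocida* to peak near 14 hours, whereas *M. haemolytica* levels off near 8 and total 16S near 10. Waiting can yield several times more *H. somni* reads.

These times are provisional, so establish them first. Stir known-positive and known-negative swabs individually at 35°C in 14 mL of brain heart infusion with 1% glucose, under air-permeable seals. Pellet 1 mL initially and every two hours from 8 through at least 16. Plot species-specific qPCR by culture status, and adopt the hour when the targets are jointly highest in positives.

After sequencing, calculate coverage as bases assigned to a species divided by its genome size. Even a well-timed harvest can leave *P. multocida* thinly covered. At a coverage of only a few fold, report undetected genes as inconclusive.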